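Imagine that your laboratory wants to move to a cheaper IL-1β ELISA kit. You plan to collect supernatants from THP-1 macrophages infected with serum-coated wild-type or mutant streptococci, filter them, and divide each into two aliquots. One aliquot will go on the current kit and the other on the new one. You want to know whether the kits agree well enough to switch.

Some of you are already reaching for agar plates, and I can see why. Macrophages can swallow unequal numbers of two strains offered at the same dose, and coating with serum can shrink a cytokine difference between them. If we were asking what the missing protein does, we would count intracellular bacteria and measure release with and without that coating.

But look at what goes onto the two kits. Each pair of aliquots comes out of one tube. However many bacteria those cells ate, the consequences are the same in both halves. Uptake cannot give one kit more cytokine than the other, so this is an ordinary question of assay agreement.

First, decide how much disagreement you can tolerate, and write that down before you see any readings. Choose samples that cover the low, middle and high concentrations you normally meet.

Next, treat the halves alike. Give them the same storage and the same number of thaws. Run each in duplicate against its kit's own standards, dilute it into the working range, and correct for that dilution.

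Now take the logarithm of each result and subtract old from new, sample by sample. Plot those differences against each pair's mean log concentration. The average difference is your bias. That average plus or minus 1.96 standard deviations of the differences gives your limits of agreement, and transforming back turns them into ratios.

Then look at the plot to see whether the disagreement drifts with concentration. Please don't settle for a correlation coefficient, because a kit that always reads double will correlate perfectly. Check the duplicates as well, so that you know how precise each kit is.

Leave the agar in the cold room, run the paired aliquots, and buy the cheaper kit if its limits fall within your tolerance.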